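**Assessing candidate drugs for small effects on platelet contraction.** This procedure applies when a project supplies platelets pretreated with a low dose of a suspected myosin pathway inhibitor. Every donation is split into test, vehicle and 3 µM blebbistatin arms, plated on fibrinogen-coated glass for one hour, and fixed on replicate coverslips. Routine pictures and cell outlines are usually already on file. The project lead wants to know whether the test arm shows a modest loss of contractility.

Base the assessment on how densely adhesions and bundles are packed. Their outward dimensions can survive a loss of about half the traction, so the filed outlines cannot exclude an effect.

1. Process all arms from a donation side by side, with matching stains, microscope settings and blinking correction. Technical differences would otherwise mimic altered packing.
2. Select regions blind from 20 to 50 cells per arm, so that expectations cannot guide sampling.
3. Record Alexa Fluor 647 vinculin by STORM and apply DBSCAN within adhesions. Try a radius of 17 nm and at least 15 points, then fix the values after checking control precision and background. Repeat with neighbouring values, because a sound conclusion should survive them.
4. Tabulate clusters per adhesion area, cluster area, localisations per cluster and density, which is localisations over cluster area. Mild inhibition should enlarge and thin out the clusters. Do not call the counts molecules, since dyes blink repeatedly.
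5. On another coverslip, record phalloidin by STED using roughly 20 nm pixels. For each perpendicular bundle profile, divide the integrated signal above background by the full width at half maximum. Looser bundling lowers this ratio.
6. Segment co-stained myosin IIA with one threshold and take each cell's median cluster intensity, because weakly inhibited cells should have dimmer clusters.
7. Log adhesion length, alignment and spread area as stable controls. Disordered actin, uneven edges and extra nodules warn that inhibition is stronger than intended.
8. Reduce measurements to cell averages and then to paired donor summaries, because cells from one person are not independent replicates.
9. Pilot the assay and confirm force on microposts, since packing is an indirect indicator with a small evidence base. Validate separately before applying it to inherited disorders or other coatings.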